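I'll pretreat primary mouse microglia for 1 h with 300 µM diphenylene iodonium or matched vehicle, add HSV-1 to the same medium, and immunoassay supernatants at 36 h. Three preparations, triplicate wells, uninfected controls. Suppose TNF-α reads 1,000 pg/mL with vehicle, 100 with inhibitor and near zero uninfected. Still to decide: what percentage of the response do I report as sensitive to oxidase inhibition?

The arithmetic gives (1,000 − 100)/1,000, or a 90% reduction. Assigning that to oxidase inhibition requires the treated microglia to be alive and otherwise able to make TNF-α, and at this dose that is very unlikely.

Diphenylene iodonium inhibits flavoenzymes broadly and essentially irreversibly. Roughly 1–10 µM is usually ample to block NADPH oxidase in cells, and even that range affects mitochondrial complex I and nitric oxide synthase. My 300 µM is about 30 to 300 times higher, and because the virus goes into the same medium, exposure lasts 37 h. I should expect severe metabolic failure and extensive cell death. Dead or energy-depleted cells make little cytokine, which could account for the entire drop even if the oxidase played no part. They would also support less viral gene expression, changing the stimulus itself.

The planned controls cannot separate these explanations. Vehicle covers only the solvent, and uninfected wells read near zero whether they are healthy or dead. Three preparations would simply reproduce the toxicity. Dividing by surviving cell number would not repair the estimate either, since TNF-α accumulates while cells are being lost and the survivors are still impaired.

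The experiment needs repeating with a titration, roughly 0.03–3 µM, measuring oxidant production alongside cell counts, membrane integrity and ATP at harvest. An earlier collection would limit exposure. I should also check that infection is comparable and that treated cells still synthesise protein normally. If a tolerated dose suppresses both oxidants and TNF-α, NOX2-deficient microglia would test whether that oxidase is responsible.

I should report no percentage as sensitive to oxidase inhibition from this design. It would show only that 300 µM diphenylene iodonium lowered supernatant TNF-α by 90%, under conditions that were probably cytotoxic.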